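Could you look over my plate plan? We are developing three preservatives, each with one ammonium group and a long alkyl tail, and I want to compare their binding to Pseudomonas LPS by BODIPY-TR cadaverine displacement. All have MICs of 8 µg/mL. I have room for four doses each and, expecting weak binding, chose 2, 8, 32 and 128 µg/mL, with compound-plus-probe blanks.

Change your doses to 1, 2, 4 and 8 µg/mL. Singly charged amphiphiles can displace much of the probe at a quarter of the MIC, yet fluorescence can fall from about twice the MIC, even below their critical micelle concentration. Mixed compound–LPS micelles probably quench the released probe, so 32 and 128 could read falsely low while your LPS-free blanks look normal.

This window rests on little evidence and may shift with your LPS. Titrate one preservative to 32 µg/mL with LPS present, locate any peak, and compare compounds on the rising portion at equal molarity.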